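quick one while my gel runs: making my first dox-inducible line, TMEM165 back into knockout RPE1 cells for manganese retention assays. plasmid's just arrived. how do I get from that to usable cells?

Make a stable pool first, which takes three to four weeks. Check that the plasmid carries rtTA and which selection it uses, since hTERT RPE1 cells are often resistant to hygromycin and puromycin.

If it's lentiviral, package it and infect at an MOI around 0.3. For a transposon, electroporate with transposase. Select alongside untransduced cells, starting around 10 µg/mL blasticidin or 600 µg/mL G418 as appropriate. Use tetracycline-free serum and freeze early vials.

Try 0 to 1,000 ng/mL dox for 24 to 48 hours, choose the dose matching parental TMEM165, and confirm Golgi staining. Look for faint plasma membrane signal too, since excess protein there might alter manganese retention and mask rescue. Pick clones only if expression is patchy or leaky.

Include parental cells, uninduced cells and dox-treated knockouts in the assay, and blot after manganese loading, because excess manganese triggers TMEM165 degradation.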